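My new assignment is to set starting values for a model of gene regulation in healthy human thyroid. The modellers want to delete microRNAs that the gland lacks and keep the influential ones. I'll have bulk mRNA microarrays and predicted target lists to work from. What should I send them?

The usual shortcut is to delete microRNAs whose targets run high, but that risks removing real regulators. On mouse tissue microarrays, such microRNAs aren't measurably scarcer than those with unshifted targets, and human tissues appear similar.

Low targets do signal higher average abundance in both species, heart aside. I'll nominate families whose conserved TargetScan targets fall below the pool of all expressed predicted targets, and enter the remainder as undetermined. We'll assay the microRNAs that the model depends on most, and delete only those that measure low.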